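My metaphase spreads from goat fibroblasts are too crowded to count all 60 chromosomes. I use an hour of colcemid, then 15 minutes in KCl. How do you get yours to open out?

Your cells are most likely underswollen, so I'd first extend the KCl to 25 minutes at 37°C. Fibroblasts often need longer than lymphocytes. These are the fixes, in order of likely payoff:

1. Swell the cells in plenty of solution. Use 8 to 10 mL of prewarmed 0.075 M KCl per T25, removing nearly all the medium first because leftover salt weakens the effect. If they stay tight, try 0.056 M.

2. Slow the drying, since chromosomes spread as the fixative evaporates. Put 15 to 20 µL on a clean slide at about 50% humidity. In a dry room, lay it on damp paper towels or pass it briefly through water bath vapor. Drop height matters little.

3. Fix thoroughly to clear the cytoplasm. Add 1 mL of fresh, cold 3:1 methanol to acetic acid to the KCl suspension and spin at 200 g for 8 minutes. Flick the pellet loose, add 5 mL of fixative dropwise, leave for 20 minutes, then change it three times.

4. Dilute the suspension until it is barely cloudy, so each metaphase has room.

5. Adjust colcemid last. An hour at 0.1 µg/mL is reasonable, but two hours gives shorter chromosomes that cross less.

To tell these apart, drop any leftover fixed cells at two humidities and check under phase contrast. If either opens out, you can skip a new harvest. Tight clusters in a cytoplasmic halo on both point to swelling or fixation, while long, tangled chromosomes need more colcemid. At the next harvest, compare 20, 25 and 30 minutes in KCl, backing off if chromosomes scatter. For a stubborn pellet, try a final resuspension in 2:1 fixative.

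Photograph at least 20 intact spreads and count on screen. Goat autosomes are all acrocentric, so two touching at their centromeres can easily pass for one.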